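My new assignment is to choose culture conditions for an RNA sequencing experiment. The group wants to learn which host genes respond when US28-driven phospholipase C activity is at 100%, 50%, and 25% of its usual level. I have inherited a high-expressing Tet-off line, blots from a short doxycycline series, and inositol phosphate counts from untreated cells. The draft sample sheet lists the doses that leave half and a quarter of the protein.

I must choose the doses from measured signaling before we sequence anything. US28 can show a large apparent reserve without ligand, so halving its output may take about a tenfold cut in protein. The draft doses could give three groups with similar activity, and we might wrongly conclude that few genes respond.

I will cover zero and 1–1000 pg/ml doxycycline, with extra points wherever expression plunges, perhaps at 10–100 pg/ml. Sister wells will go to blotting and inositol labeling. A lysate dilution ladder and multiple exposures will let me quantify faint bands and define where detection ends.

For each well, I will express inositol phosphate counts as a share of all incorporated label. My blank must be receptor-negative cells, since leak under full repression may still signal. The activity remaining is then S = (treated − background)/(untreated − background), which I will graph against the protein fraction, R.

To interpolate, I can try S = R(1 + K)/(R + K), with K being the relative expression at half the plateau. Using a provisional K of 0.1, the draft doses would leave roughly 90% and 80% activity. Rearranging gives R = SK/(1 + K − S), which puts our targets near 8% and 3% protein. I need my own K, and I must check the bottom of the curve, where activity may exceed the prediction.

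I also want a coupling-defective control to show that the residual signal belongs to US28, and a lithium chloride time course to detect substrate depletion at the top. Any zero-activity sequencing group must be a knockout, because an absent band proves too little.

The provisional numbers are thinly supported and refer to total protein, which may differ from surface protein. Downstream saturation is only the likely explanation, and transcription may follow another curve. The final sample sheet will list the doses that actually give S = 0.5 and S = 0.25.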